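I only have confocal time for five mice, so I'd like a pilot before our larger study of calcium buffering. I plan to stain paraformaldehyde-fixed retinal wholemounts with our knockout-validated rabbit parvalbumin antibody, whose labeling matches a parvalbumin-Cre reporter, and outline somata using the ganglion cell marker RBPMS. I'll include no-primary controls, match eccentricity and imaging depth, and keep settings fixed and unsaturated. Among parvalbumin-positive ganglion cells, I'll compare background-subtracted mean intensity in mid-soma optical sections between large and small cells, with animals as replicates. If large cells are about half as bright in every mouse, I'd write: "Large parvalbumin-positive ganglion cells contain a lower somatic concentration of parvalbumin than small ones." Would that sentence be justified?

The sentence requires that the signal comes from parvalbumin, that the microscope records it fairly in both cell classes, and that a given amount of protein binds the same amount of antibody in each.

The first requirement is well supported by the knockout validation, the reporter match and the no-primary controls. The second is largely secured by matched depth and eccentricity and by fixed, unsaturated settings. Mean intensity in a thin optical section approximates fluorophore concentration, so large cells are not penalized simply for their volume. Any inclusion of unlabeled tissue above or below a soma should dim the small cells more, which works against the anticipated result. A twofold difference repeated in five animals would also be hard to attribute to sampling noise.

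The third requirement has no control behind it. A knockout shows that staining needs parvalbumin, and a reporter shows which cells express the gene, but neither calibrates staining per molecule. Parvalbumin changes conformation with its metal occupancy, and antibodies to calcium-binding proteins can favor one form. Fixation may preserve some of that difference. Large and small ganglion cells belong to different types, whose firing and calcium loading during dissection may differ, so equal concentrations could stain unequally. Whether this antibody behaves that way is unknown from the description, as is whether crosslinking leaves the protein equally accessible in both classes.

Such a bias would follow cell type and recur in every mouse, so consistency across animals could not expose it. It matters especially for a buffering study, because a difference in calcium handling could be mistaken for a difference in the amount of buffer.

The concentration sentence would therefore not be justified, although the pilot is worth doing. Run it as designed and, if the result holds, write: "Among parvalbumin-positive ganglion cells, large cells show about half the somatic parvalbumin immunofluorescence of small cells." Before the larger study treats this as a concentration difference, confirm it by a method independent of native conformation, such as targeted mass spectrometry of size-sorted, reporter-positive ganglion cell somata normalized to cell volume.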